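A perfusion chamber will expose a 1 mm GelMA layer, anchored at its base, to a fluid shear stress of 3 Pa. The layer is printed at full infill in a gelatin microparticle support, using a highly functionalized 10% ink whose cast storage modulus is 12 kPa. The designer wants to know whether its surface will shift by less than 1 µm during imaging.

For an elastic layer, displacement is approximately stress × thickness / G′. The cast modulus gives 0.25 µm.

However, a casting cures as uninterrupted gel, while a print cures among particles that probably become embedded and later melt into pores. Full infill cannot prevent this, and the loss far exceeds a modest dilution correction.

Inserting an empirical divisor of 15–20 gives G′ around 600–800 Pa and movement around 4–5 µm, so the design probably fails. The divisor is approximate and may not transfer between baths, so measure a released layer's G′ and recalculate.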